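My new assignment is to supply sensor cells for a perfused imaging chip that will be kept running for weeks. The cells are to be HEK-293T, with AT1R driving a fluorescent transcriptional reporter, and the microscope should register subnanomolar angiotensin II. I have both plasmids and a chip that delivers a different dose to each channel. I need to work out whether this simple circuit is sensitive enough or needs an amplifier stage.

Ordinarily I would co-transfect both plasmids and judge the circuit from that, but here I would badly underrate it. With this receptor in these cells, the half-maximal concentration (EC50) after co-transfection is over a hundred times that of a selected pool with AT1R integrated, even if the pool receives its reporter transiently. The pool reaches the subnanomolar range, and the transient cells miss it. I can't rely on plasmid ratios to make up the difference.

Why should delivery matter so much? Perhaps uneven plasmid copy numbers distort receptor levels and background. Perhaps selected cells have more working receptor on average. Neither explanation is established, and my next move is the same under either one.

I'll integrate AT1R using Sleeping Beauty and select with antibiotic for roughly ten days. Nearly all the EC50 gain is present by the pool stage, so I needn't wait for clones. Then I'll transfect the reporter and image a full dose series, including the low concentrations the chip must register. I'll make the amplifier decision from those images.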